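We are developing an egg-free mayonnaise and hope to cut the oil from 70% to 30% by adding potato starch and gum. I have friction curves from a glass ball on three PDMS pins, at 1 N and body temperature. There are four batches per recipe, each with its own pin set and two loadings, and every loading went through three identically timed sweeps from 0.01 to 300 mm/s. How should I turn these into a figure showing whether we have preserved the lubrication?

Build a figure with three panels, one for each sweep, and put both recipes in each against log speed. For the first panel, average the two first sweeps within each batch, then plot the mean and standard deviation of the four batch values. Repeat for the second and third sweeps.

Resist the custom of throwing away the opening sweep and merging the others. It is your only view of barely worked mayonnaise. Full-fat emulsions can lubricate well immediately, while thickened ones may nearly catch up after a single sweep, so you could announce a match that exists only after shearing. Delayed release of oil is a likely explanation, though it is unconfirmed.

Inspect the whole speed range, especially the slow boundary peak. There, calculate (μ₁ − μ₃)/μ₁ for each loading to compare how much the recipes change. Also look at the second loading on each pin set. If friction starts high again, lasting pin wear is not behind the decline.

Should the recipes agree only in later panels, say that lubrication matches after working but differs initially.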